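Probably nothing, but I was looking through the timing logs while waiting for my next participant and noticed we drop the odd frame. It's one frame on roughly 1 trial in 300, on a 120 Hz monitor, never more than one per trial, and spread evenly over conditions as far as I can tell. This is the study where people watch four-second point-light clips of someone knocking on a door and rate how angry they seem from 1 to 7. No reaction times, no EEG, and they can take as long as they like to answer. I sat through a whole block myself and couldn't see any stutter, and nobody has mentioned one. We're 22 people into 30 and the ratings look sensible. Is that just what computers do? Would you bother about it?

Yes, that's just what computers do, and I wouldn't bother about it. A dropped frame at 120 Hz holds one image for about 8 ms longer in a four-second clip, which won't change how angry a knock looks, and you aren't measuring anything that depends on precise timing.

Keep all the trials and run your last eight people on the same setup. If you like, note in the methods that a single frame was dropped on about 0.3% of trials.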